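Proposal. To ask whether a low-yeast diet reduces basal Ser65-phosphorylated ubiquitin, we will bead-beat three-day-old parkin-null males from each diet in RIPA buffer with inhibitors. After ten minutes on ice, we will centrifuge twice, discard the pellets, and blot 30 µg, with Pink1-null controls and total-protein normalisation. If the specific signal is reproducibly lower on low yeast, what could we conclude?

Review. The mark rises with age, but your groups are matched. Discarding pellets raises a different question, because a target that moves into the waste seems to have declined. Fluoride-fed engineered bacteria, for instance, look inactive if the medium holding their product is thrown out.

For that to matter here, marked mitochondria would have to reach the centrifuge as particles. They do in crude mitochondrial enrichment, which misses most of the parkin-null signal, probably because damaged organelles sediment differently. Your RIPA dissolves their membranes beforehand, leaving no organelles to be sorted by size.

A weaker signal would therefore support less of the mark per unit of fly protein on low yeast. Proceed with these whole-animal lysates, and discard the pellets as planned.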